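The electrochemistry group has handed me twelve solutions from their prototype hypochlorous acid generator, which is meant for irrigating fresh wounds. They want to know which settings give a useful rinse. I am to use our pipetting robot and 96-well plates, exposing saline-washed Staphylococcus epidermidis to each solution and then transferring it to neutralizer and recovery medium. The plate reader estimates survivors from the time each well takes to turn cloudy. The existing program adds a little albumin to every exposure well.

The readout is different from a tube test, but the chemistry in the well is the same. Washed cells and a trace of albumin consume little chlorine. Exudate carries protein breakdown products, which probably react with it much more readily, so this program could flatter a setting by several logs. Raising the albumin and adding red cells risks the opposite error. What I need is peptides, and I can bring them in with the cells.

1. I will replace the saline with sterile broth made from 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, adjusted to pH 7.2.
2. The robot will mix 20 µL of that suspension with 20 µL of 3 g/L bovine serum albumin and pause for two minutes.
3. It will add 160 µL of test solution, bringing peptone to 2 g/L and albumin to 0.3 g/L. Peptone in the recovery medium does not count, since it arrives after exposure.
4. It will move aliquots into validated neutralizer at 1, 5 and 15 minutes, so I can distinguish slow killing from none.
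5. Neighboring wells will carry the standard clean and dirty loads, with cells in standard diluent. Every load gets a water control.
6. I will convert regrowth times using a dilution series and check some wells by plating, because injured cells can lag.

I will judge settings on the peptone wells. Support for this mixture is limited even in tubes, so I want to check my plate version against pooled, centrifuged, sterile-filtered acute exudate. That will replace the 20 µL of albumin, with cells in standard diluent. Using a setting that leaves survivors, I will subtract the exudate log reduction from its peptone counterpart and report the mean difference, its confidence interval and the mean ± 1.96 standard deviations. A positive mean would tell me the screen is optimistic. None of this establishes performance in blood, biofilm or undiluted exudate.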